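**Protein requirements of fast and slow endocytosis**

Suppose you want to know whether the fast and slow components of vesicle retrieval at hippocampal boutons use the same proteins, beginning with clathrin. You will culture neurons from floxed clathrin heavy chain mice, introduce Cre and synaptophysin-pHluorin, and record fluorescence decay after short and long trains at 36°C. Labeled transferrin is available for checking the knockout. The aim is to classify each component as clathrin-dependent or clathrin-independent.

The classification depends above all on how much clathrin remains. It is customary to confirm that transferrin uptake is blocked and then call any surviving retrieval independent. However, in these neurons at room temperature, losing about 75% of somatic clathrin largely stops uptake while leaving retrieval nearly normal. Losing about 90% strongly inhibits both.

At 34–37°C, deep depletion removes both the fast and slow components, although tolerance of partial depletion has not been established at that temperature. Laboratories also obtain different results, possibly for reasons other than depletion depth, so test the relationship in your cultures.

1. Allow about six days after Cre to reach roughly 90% loss. Sample daily, including around day four, when loss is near 75%.
2. At each stage, measure transferrin uptake and retrieval at 36°C. Stain for clathrin in somata and boutons, since boutons may lose it later.
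3. Express residual clathrin as a percentage of control staining, and plot uptake and each retrieval component against it. Divide each pHluorin response by its own peak, because deep depletion shrinks responses to long trains.
4. Validate any block by co-transfecting wild-type heavy chain, which should restore clathrin and retrieval to control levels. Confirm that AP2 and dynamin staining are not reduced, and that external acid quenches the lingering fluorescence, placing the reporter on the surface.
5. Confirm a late block by acute inactivation before claiming a direct role. The preceding controls neither identify the failing step nor exclude indirect effects of prolonged loss.

Judge each component from its curve. If it fails together with uptake, transferrin is an adequate guide in your preparation. If it survives your deepest depletion, report only that it tolerates that measured loss. If it fails only near 90% loss and is rescued, classify it as clathrin-dependent and make your comparisons at that depth.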